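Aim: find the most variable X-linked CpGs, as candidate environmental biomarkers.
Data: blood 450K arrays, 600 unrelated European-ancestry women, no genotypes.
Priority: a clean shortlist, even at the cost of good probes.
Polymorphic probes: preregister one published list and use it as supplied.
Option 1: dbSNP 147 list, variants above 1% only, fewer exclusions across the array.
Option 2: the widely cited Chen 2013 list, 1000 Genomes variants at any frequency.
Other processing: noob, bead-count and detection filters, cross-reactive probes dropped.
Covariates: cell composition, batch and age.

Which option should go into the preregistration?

Ranking CpGs by variance favours exactly the artefact this filter should remove. A variant at the CpG or extension base can split women into genotype groups that look like large methylation differences, and there are no genotypes here to expose it. Noob, detection filters and the covariates will not reliably remove that signal, while dropping cross-reactive probes addresses a separate problem.

On frequency threshold alone, I prefer Option 2. Six hundred women carry 1,200 X chromosomes, so an allele at 0.5% gives about six carriers, enough to inflate a probe's variance. Losing good probes is an accepted cost, and European ancestry is well represented in 1000 Genomes, so neither overexclusion nor population mismatch puts me off.

But the exclusion totals describe the whole array, and this analysis uses only the X, which holds a little over 2% of the probes. A list could be much longer overall while containing few or no X-linked entries. The X has different ploidy in men and women and is often called and distributed separately from the autosomes, so an annotation built from variant files can omit it without looking incomplete. Including variants at any frequency says nothing about which chromosomes were processed. Wide use offers little reassurance either, since many methylation analyses discard the sex chromosomes at the outset.

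I cannot establish either file's X coverage from these descriptions, so this remains a risk. It is a consequential one, though, because a commitment to use the list as supplied could lock in a filter that removes nothing relevant, leaving common genetic variants at the top of a supposedly environmental shortlist.

Before registering, I would match both lists' polymorphic probe IDs to the 450K manifest and count the X-linked exclusions, which takes minutes and touches no study data. If Option 2 covers the X at a rate broadly comparable to the autosomes and remains the stricter list there, register it. If its X entries are absent or conspicuously sparse, register Option 1, provided the same count confirms its coverage.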